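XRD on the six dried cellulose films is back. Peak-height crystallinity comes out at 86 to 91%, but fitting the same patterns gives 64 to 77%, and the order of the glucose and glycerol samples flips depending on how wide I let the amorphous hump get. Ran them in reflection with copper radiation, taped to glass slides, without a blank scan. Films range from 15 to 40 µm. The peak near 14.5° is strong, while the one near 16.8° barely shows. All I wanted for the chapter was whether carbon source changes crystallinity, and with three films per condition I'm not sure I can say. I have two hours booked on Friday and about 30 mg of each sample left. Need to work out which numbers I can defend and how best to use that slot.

I can't yet claim that carbon source changes crystallinity, since the ranking depends on the fit. Peak height overestimates and is only a relative index, while my fits include glass and possibly tape scattering that varies with thickness. The weak 16.8° peak suggests preferred orientation, which biases both.

For Friday:

- I'll borrow a zero-background silicon holder and scan it empty, then scan taped glass to assess the old patterns.
- I'll run all six films without tape, from 5 to 45°, for about 12 minutes each, remounting one if time allows.
- I'll refit with one shared amorphous profile, then vary its width for all six together.

I'll skip ball milling, which destroys crystallinity. If the difference stays within replicate and fitting scatter, I'll report no detectable effect, with its confidence interval.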